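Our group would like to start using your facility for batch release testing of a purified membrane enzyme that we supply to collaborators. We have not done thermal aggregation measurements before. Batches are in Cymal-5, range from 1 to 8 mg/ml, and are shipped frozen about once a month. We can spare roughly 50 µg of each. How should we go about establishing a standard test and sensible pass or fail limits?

I'd compare each batch's aggregation midpoint with that of a reference run alongside it. Freeze single-use aliquots of one good, active batch at -80°C, ideally setting aside extra to last a year.

- Test an aliquot that has been frozen and thawed once, as your collaborators' will be.
- Dilute every batch to 0.5 mg/ml in identical buffer with about 0.3% Cymal-5 (its CMC is roughly 0.12%). Write both final concentrations into the protocol, as matching only the detergent-to-protein ratio may not give the same midpoint. Keep your concentration step consistent, since detergent carried over can shift the midpoint.
- Spin for 10 minutes at 20,000 g and measure protein recovery, because a melt can miss existing aggregates.
- Follow scattering from 20 to 90°C at 1°C/min. Triplicates in 10 µl capillaries use 15 µg, leaving enough for a repeat. With microcuvettes, try 0.1 mg/ml and check the signal first.

Start by running the reference on three separate days, including a deliberately mistreated aliquot to confirm that the test detects damage. Provisionally, pass batches within 2°C of the reference with at least 90% recovery, retest anything outside that, and fail those that miss twice. After about ten good batches, reset the limits to their mean difference from the reference plus or minus three standard deviations. Retained batches would speed this up.

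Include an activity assay too, initially requiring 80% of the reference's specific activity, since inactive enzyme can still melt normally.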